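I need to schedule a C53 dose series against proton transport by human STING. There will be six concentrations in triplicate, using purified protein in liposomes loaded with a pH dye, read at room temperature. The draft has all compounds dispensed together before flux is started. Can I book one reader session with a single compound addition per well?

The blocker is present from the outset, and everything it removes will be assigned to one target. That misleads if it also disturbs an earlier step feeding the signal. Endocytosis inhibitors, for instance, can reduce DNA particles' attachment to cells, for unknown reasons, exaggerating the apparent block of entry.

In cells, C53 added with agonist can hold STING short of the Golgi, removing LC3 lipidation while sparing TBK1 phosphorylation. Reports vary, so there I would image trafficking and dose between Golgi arrival and lipidation.

But that problem requires a journey between organelles. My protein already sits in the membrane whose flux I am measuring. I'll book one session, dispense everything together, and compare each concentration with vehicle.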